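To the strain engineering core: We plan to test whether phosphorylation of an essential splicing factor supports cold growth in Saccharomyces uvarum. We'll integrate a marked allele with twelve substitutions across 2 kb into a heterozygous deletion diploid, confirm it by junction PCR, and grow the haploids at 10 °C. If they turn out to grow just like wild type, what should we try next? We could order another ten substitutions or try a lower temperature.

Reply from the core: Both options assume that the first set of changes is all there. Your design puts widely separated changes into a cell with an unchanged counterpart, then checks only where the DNA landed. That leaves room for some changes to be quietly reversed, probably by recombination or repair involving the counterpart.

This happens in S. cerevisiae. For S. uvarum it is a suspicion, but your diploid's intact chromosome offers the same opportunity. Regained sites would make a real cold defect look smaller or absent, and you could pay for a larger allele that loses sites in the same way.

Your next step should be to sequence the whole gene from the very haploids that you assayed, representing several independent transformants. An allele can replace the deletion, give both expected PCR products and still lack some of its mutations. Check all twelve, with particular care near the fragment ends and far from the marker. If all are present, then harsher conditions or further sites are reasonable things to try. If some keep reverting, ask us to put the complete allele and its native promoter on a centromeric plasmid that your strain maintains. We would sporulate, recover haploids with both deletion and plasmid, and sequence again. You would then repeat the cold test against wild type on that vector.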